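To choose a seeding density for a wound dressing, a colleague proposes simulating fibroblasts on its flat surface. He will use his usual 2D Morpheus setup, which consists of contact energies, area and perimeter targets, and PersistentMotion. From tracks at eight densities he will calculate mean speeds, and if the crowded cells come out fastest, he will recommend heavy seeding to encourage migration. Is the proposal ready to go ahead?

He should repeat all eight densities with ConnectivityConstraint switched on and every other value untouched, checking that an isolated fibroblast remains motile. His present setup yields faster cells at higher density, yet requiring each cell to stay in one piece yields slower ones. His seeding advice could therefore be reversed by one line in the model file. If the advantage of crowding survives, he can take it forward to culture tests. If it disappears, he should report its dependence on the connectivity setting and leave it out of the seeding recommendation.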